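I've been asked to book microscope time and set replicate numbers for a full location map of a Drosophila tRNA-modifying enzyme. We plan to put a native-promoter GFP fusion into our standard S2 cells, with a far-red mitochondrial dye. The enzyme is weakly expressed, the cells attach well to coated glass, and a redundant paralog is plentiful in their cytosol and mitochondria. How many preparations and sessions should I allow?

Bleed-through would be most people's first concern, but GFP and a far-red dye are well separated. What bothers me is that every replicate would look for a rare protein with its abundant stand-in still present. That arrangement can leave a whole compartment blank, even with the sensitivity turned up. I know of it from only one Arabidopsis pair, with no explanation, so I can only suspect it in fly cells.

If it does happen here, I could book ten sessions, get cytosol every time, and confidently leave mitochondria off the map. More cells of the same genotype wouldn't test that possibility.

So the schedule has to allow for a location that only appears without the paralog. First I need time to obtain and verify a knockout line, and to check that it grows well. Each session will then include the native-promoter fusion in parental and knockout cells, plus a strong-promoter fusion in parental cells as a second test. I'll also need the tagged paralog as a positive control, and dye-only cells of both lines for thresholds.

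As a starting point, I'll book five sessions with independent preparations, scoring about 20 cells per condition a day after transfection. Settings will match between lines, and I'll record each preparation's fraction of cells with mitochondrial signal. If both tests are positive, mitochondria go on the map with those conditions attached.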